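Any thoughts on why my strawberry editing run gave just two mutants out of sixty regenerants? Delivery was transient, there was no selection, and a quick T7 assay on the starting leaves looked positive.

Two out of sixty is about 3%, which is a normal result for transient delivery without selection, so probably nothing went wrong. Only some cells receive the editor, and those are often not the ones that regenerate, which mostly lie at cut edges and veins. T7 can show a band when only a few percent of alleles are edited, so it fits your yield. In cultivated octoploid strawberry, it can also cut mismatches between homeologues with no editing at all.

The other two things worth considering are missed mutants and a weak guide. One edited allele out of eight, or a chimeric sector, is easily overlooked in a Sanger trace, and sequence differences under the guide can protect some copies.

I'd run T7 on untreated leaves, then do amplicon sequencing on those, any saved treated leaf DNA and all sixty regenerants, in pools of five if cost matters. A few percent editing in the treated leaves means delivery or the guide is limiting, and a fluorescent reporter will tell you which. High editing there but little in the shoots means you're reaching the wrong cells, or the knockout hampers regeneration.

For the next run, compare two or three guides that match every copy and take the best. Use young, just-expanded leaves from in vitro plants, and check that the reporter lights up the cut edges. If you're using Agrobacterium with a resistance marker, try three to five days of selection just after co-cultivation to enrich for cells that received it. A day or two at about 30°C may also help Cas9, but test both on a few plates first because they can cost you shoots. At the present rate, ten mutants would take roughly 300 regenerants.

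If you need all eight alleles knocked out, stable transformation with selection is more dependable, though crossing out the transgene loses the cultivar. Either way, propagate your two mutants now and genotype their runner daughters to check that they aren't chimeric.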